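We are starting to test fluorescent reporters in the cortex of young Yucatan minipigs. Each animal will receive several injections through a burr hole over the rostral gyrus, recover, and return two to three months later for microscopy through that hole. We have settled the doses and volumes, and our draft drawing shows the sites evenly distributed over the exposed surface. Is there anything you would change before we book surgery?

Yes, move every site into the half of the hole nearest the midline. As these pigs grow, skull remodeling tends to bury the lateral cortex while the medial cortex stays visible, so an even spread risks hiding good labeling. Space the injections front to back, clear the sagittal sinus and its veins, leave room for the objective, and photograph the vessels. If a site is missing later, look under the lateral rim before blaming the reporter. No safe margin is established, so measure site-to-rim distances at both operations.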